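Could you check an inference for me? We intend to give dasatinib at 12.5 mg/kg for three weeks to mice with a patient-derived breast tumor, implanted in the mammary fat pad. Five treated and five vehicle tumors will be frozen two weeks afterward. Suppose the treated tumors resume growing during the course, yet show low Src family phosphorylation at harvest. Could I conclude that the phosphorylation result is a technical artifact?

You would be judging a molecular measurement by two indirect signs, time off treatment and growth. Neither reports the state of the target. Chronically treated tissue need not reset when the circulation clears, and cells can multiply with a pathway suppressed if they don't depend on it. By expecting your enlarging tumors to have normal Src signaling after a fortnight, you could throw away a real effect.

Reduced phosphorylation of Src family kinases and their substrates can last one to three weeks after this regimen, including in tumors that regrow during treatment. The mechanism is unsettled and the evidence narrow, but your supposed result would fit it.

Test it by looking for a coordinated pattern. Against the vehicle mean, tensin, CDCP1 and protein kinase C delta should be down, as should other dasatinib targets such as DDR1. Check that tumor size, protein abundance and immune content don't account for the difference. If it holds up, report persistent suppression in a tumor that grew anyway, and make no claim that its growth depends on Src.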